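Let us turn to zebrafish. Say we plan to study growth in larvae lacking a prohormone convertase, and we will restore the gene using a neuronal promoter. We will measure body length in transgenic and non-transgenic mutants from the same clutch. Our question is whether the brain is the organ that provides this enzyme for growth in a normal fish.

Longer larvae would show only that our transgene suffices. In one worm dauer assay, a convertase partly rescues even when aimed at muscle that normally lacks it. We should check for that in fish, remembering that labs' findings differ and that full rescue from a single cell group is routine. So target neurons, gut and muscle separately, verify expression, and compare two or three lines each with non-transgenic clutchmates. Deleting the native gene by tissue comes next, though redundancy could defeat it. We will attempt that deletion before crediting the brain.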